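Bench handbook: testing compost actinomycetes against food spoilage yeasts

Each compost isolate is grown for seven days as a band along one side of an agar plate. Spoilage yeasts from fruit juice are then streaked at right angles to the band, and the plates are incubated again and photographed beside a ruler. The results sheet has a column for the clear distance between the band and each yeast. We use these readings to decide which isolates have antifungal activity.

These readings arise as compounds diffuse from the band and suppress the yeast. Suppression is usually strongest nearby, but a test organism can grow beside an active isolate and fail farther out, so 0 mm does not establish inactivity. Whether these yeasts do this is unknown, so check as follows.

1. Swab a standardized suspension evenly and mark both ends, because a loop running dry imitates distant inhibition.
2. Prepare replicate plates without the isolate, using the same medium and age. They must grow evenly, and their variation shows how much thinning counts.
3. Compare the entire streak with these controls. This matters most, since the first gap misses everything beyond it.
4. Record where each normal, impaired or bare stretch starts and ends, measuring from the band's edge. Subtract start from end, and total impaired and bare lengths separately to distinguish partial from complete inhibition.
5. Repeat any distant inhibition with fresh yeast, swabbing the opposite way. Real inhibition stays at a similar distance.
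6. Write "inactive under these conditions" only when the whole streak matches the controls, so that active isolates are kept.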